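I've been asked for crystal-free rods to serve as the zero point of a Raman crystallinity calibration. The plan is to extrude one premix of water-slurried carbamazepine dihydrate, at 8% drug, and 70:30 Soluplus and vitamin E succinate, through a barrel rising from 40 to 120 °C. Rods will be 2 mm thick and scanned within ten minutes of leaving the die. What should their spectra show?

Crystallization during storage is the obvious fear, but these rods will hardly be stored at all. What bothers me is that the drug and its carrier warm up together, with nothing to ensure that they are ready together. An unstable intermediate relaxes unless something is there to capture it as it forms.

Here the intermediate is probably a disordered solid, left as water departs at 40–80 °C. It recrystallizes near 85–90 °C, when the Soluplus that should dissolve it is still viscous or partly unmelted. So I expect some crystalline contribution, perhaps too faint to recognize in the spectra. If I called that zero, the calibration would underestimate crystallinity in later samples.

The hydrate needs to lose its water inside polymer that is already fluid. I'll melt the carrier alone at 140 °C through two kneading blocks, then cool it, with the drug port, remaining barrel and die at 60 °C. Fully hydrated drug will enter from its own feeder, directly ahead of a 90° kneading block. Only rods that show no crystals under polarized light will go into the calibration.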